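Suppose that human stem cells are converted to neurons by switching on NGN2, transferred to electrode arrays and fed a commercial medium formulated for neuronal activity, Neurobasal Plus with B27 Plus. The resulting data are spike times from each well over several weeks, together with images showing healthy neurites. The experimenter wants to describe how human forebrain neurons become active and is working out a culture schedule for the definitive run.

The telling detail is the age of the neurons when they first meet Plus. Just after induction, they are committed to becoming neurons but can still change regional identity. The schedule follows from this.

First, spikes report excitability, which anterior and posterior neurons share. Recordings therefore cannot establish origin.

Second, NGN2 provides little forebrain instruction, and SMAD and WNT inhibitors given alongside it add little. Patterning should therefore come first. Apply 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for one day in E6 and five in N2B27. Four days brings up PAX6 RNA, but strong protein needs six. Once PAX6 and FOXG1 are present and SOX10 is scarce, wash and induce with 2 µg/mL doxycycline for two days.

Third, and most consequentially, immediate Plus can undermine that patterning, driving HOXA1 up and TBR1 down, possibly through retinoids. It must therefore be withheld at first. Replate in standard Neurobasal containing vitamin A-free B27, maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. For a 48-well array, place 30,000 cells in dilute Matrigel on each well's PEI-coated electrodes. Renew 70% of this medium two days after replating. At five days, give a one-hour pulse of 1 µg/mL mitomycin C, followed by a complete change to retinoid-free medium with 100 nM RO4929097.

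Fourth, the sensitivity largely fades within a week, whereas the benefit to firing remains. Hence, change to Plus seven days after replating, and renew half every four to five days. Anyone seeking spinal motor or sensory neurons can skip the wait.

This reasoning predicts mostly FOXG1-positive and TBR1-positive cells at two weeks, with little HOXA1 or PRPH. Its experimental basis is narrow and the retinoid explanation is unproven, so test the prediction in parallel wells with early, late or no Plus.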